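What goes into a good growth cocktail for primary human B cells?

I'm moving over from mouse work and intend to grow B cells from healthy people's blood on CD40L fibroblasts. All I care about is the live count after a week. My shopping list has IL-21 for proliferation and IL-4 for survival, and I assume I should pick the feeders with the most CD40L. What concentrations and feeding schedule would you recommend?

Cross IL-4 off the list. Despite its role in mouse protocols, it lowers viability and yield in human blood B cells cultured with CD40L feeders and IL-21. Viability drops even at 1 ng/mL, and feeders that secrete IL-4 can leave you with less than half the cells.

Your proposed pairing is especially unfavourable, because a high-CD40L clone gives poorer first-week survival and expansion than a low-CD40L clone when IL-4 is around. Take IL-4 away and viability is similar on both. You give up IgE by doing so, which is why people who need early IgE use 0.1–1 ng/mL IL-4 on low-CD40L feeders. That trade offers you nothing when the goal is a cell count.

Plate about 4,000 feeders per well in a 96-well plate a day ahead, using complete RPMI with 10% FBS and a line that doesn't secrete IL-4. Add 1,000 CD19+ cells per well with IL-21 alone at 10 ng/mL. Swap half the medium on days 3 and 5, replenishing the IL-21, and take your live and dead counts on day 7.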